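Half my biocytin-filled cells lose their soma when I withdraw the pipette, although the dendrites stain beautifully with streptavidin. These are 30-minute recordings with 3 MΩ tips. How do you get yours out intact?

The soma is most likely leaving with the pipette because the membrane or nucleus is still stuck to the glass. The usual cure is to withdraw as though you were pulling an outside-out patch, so that the cell reseals. Your good dendrites suggest the filling and staining are fine.

At the end of the recording, switch to voltage clamp at about −60 mV, run the test pulse and release any suction. Back out along the pipette's axis a micron or two at a time, taking a minute or so over the first 20 to 30 µm. The capacitive transients should shrink and the resistance climb towards a gigaohm. Only then lift away quickly. Leave the slice in the bath for five to ten minutes before fixing overnight in 4% paraformaldehyde at 4°C.

Watch the soma throughout. If it follows the tip, stop, wait twenty seconds and try a small sideways movement. A very light tap on the manipulator can break the last tether. Avoid a strong puff of pressure, which can burst the cell.

If somata still come away, look at the tip. A blob on the end suggests you have caught the nucleus, so patch off centre, break in with briefer suction and avoid sucking to recover access. Moving to 4 to 5 MΩ tips also helps, at the cost of somewhat higher series resistance, and thirty minutes is still ample for filling. If the tip is clean and the soma was in place before fixation, you are probably losing superficial cells during processing. Choose cells at least 40 to 50 µm deep, move slices with a wide-bore pipette and keep brushes off the recorded face.

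For the next ten cells, photograph the soma after withdrawal and note whether it resealed, which will show where any remaining losses happen.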